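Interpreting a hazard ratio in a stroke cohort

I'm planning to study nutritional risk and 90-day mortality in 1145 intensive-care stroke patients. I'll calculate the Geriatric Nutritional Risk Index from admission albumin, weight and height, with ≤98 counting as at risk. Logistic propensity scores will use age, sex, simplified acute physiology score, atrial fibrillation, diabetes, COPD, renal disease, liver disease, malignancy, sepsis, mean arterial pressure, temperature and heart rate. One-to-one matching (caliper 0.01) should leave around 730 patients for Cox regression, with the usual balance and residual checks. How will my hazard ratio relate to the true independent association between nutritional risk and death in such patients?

Your exposure starts as albumin, weight and height. Because the index usually caps the ratio of actual to ideal weight at one, albumin decides the classification for most patients. Albumin also falls with inflammation, capillary leak and fluid dilution, so some well-fed patients will count as at risk. That would matter greatly for a claim that feeding prevents death, but you are asking about the association of index-defined risk with mortality. Admission sampling limits the changes caused by treatment, and errors in weight or height should mostly move patients already near 98.

Next the patients pass through the propensity model, which leaves out haemoglobin and coronary disease. Could those create the association? They would need to remain both substantially imbalanced and strongly prognostic after matching on age, acute physiology, renal disease, malignancy, sepsis and the rest. As a rough illustration, a condition that raises mortality by half and remains in 35% of one group and 25% of the other inflates the ratio by only about 4%. Stroke severity is a stronger predictor, but the physiology score captures part of it through the Glasgow Coma Scale. Such leftovers could matter for a borderline result, but are unlikely to manufacture a substantial one.

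Finally, matching leaves about 415 patients behind, mainly those without a close counterpart. This costs precision and makes the estimate apply to patients whose characteristics overlap. It would mislead about the wider cohort only if the association were very different among those excluded, and nothing here suggests that.

With satisfactory balance and residual checks, I would expect your hazard ratio to approximate the true independent association, in the right direction and at about the right size, within its sampling uncertainty. Report it as the adjusted association between an admission index of 98 or less and 90-day mortality in comparable intensive-care stroke patients.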